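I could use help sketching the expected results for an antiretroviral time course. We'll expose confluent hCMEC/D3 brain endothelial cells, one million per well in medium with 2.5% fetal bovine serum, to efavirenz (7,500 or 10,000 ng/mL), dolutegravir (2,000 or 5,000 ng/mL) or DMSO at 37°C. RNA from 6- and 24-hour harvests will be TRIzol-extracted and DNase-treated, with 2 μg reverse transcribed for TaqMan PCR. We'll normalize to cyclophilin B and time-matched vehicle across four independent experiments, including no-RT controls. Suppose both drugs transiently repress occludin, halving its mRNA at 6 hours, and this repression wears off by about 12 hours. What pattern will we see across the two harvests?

The 24-hour result depends on how quickly occludin mRNA refills once repression ends. Halving within six hours through reduced transcription implies a half-life of about six hours or less, so the interval from 12 to 24 hours allows at least two half-lives of recovery. Even in the slowest case, with transcription fully off until 12 hours, the message would fall to about 25% and climb back to roughly 80%. With partial or gradually fading repression, it would finish closer to vehicle.

I also considered whether the late sample might come from a dying culture. Your efavirenz doses are about 24 and 32 μM, and dolutegravir is about 5 and 12 μM, with low serum leaving more drug unbound than in plasma. Cell stress is plausible, particularly at the higher efavirenz dose. To change the pattern, though, it would have to alter occludin relative to cyclophilin B substantially in the cells still attached. Modest cell loss won't do that, because detached cells are largely discarded and you equalize RNA input and normalize. Confluent monolayers exposed for just one day are more likely to remain mostly viable than to collapse. A look at the monolayers, RNA yields and raw cyclophilin B Ct values at harvest should reveal a problem of that size.

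I would sketch a dip followed by recovery for both drugs. At 6 hours, occludin should be about 0.5 of time-matched vehicle, a ΔΔCt of about +1. At 24 hours, it should be at or near vehicle, roughly 0.8–1.0, and probably not distinguishable from it. Your supposition gives no reason to draw a difference between doses. The two harvests will show that the effect is transient, but they won't locate the lowest point or show that repression ended at 12 hours, and a normal 24-hour value would not mean the drugs had no effect.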